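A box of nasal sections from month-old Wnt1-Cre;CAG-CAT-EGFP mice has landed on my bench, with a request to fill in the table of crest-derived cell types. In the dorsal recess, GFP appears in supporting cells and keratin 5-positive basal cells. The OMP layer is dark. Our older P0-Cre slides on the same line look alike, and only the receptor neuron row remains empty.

Darkness can mean that a reporter never recombined or is no longer expressed. CAG-CAT-EGFP can miss these neurons with either driver while marking adjacent cells, yet P0-Cre with ROSA26-lacZ marks some. I'll enter “undetermined” and cross both drivers to ROSA26-lacZ.

Before accepting any zero, I need evidence that the reporter recombines when my drivers act, and that germline recombination labels nearly every OMP-positive cell at one month. Results elsewhere are mixed, so I'll compare both reporters here, using antibodies for each.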